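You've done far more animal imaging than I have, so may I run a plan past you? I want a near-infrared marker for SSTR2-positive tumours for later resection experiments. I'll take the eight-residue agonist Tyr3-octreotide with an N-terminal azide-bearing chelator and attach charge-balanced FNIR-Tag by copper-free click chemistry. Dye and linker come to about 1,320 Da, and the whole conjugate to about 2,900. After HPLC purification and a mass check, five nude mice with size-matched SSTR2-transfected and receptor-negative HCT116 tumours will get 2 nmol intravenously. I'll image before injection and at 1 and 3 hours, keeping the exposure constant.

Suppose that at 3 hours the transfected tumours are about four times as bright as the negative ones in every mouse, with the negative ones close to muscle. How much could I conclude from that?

It helps to follow the conjugate from the needle onwards. In the first minutes, 2 nmol in roughly 2 mL of blood gives about a micromolar concentration, which falls quickly as the molecule enters tissues and is filtered by the kidneys. The octreotide scaffold resists proteases, and the charge-balanced dye should limit sticking to proteins and membranes.

On reaching a tumour cell, the peptide has to bind while carrying a dye and linker larger than itself. That could cost affinity, and a mass check would not reveal it. However, the attachment is at the N-terminus, away from the binding turn, and a loss severe enough to abolish targeting would leave both tumour types similarly dim. Your fourfold difference says that enough binding survives.

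Once bound, an agonist is likely to be taken into endosomes within minutes to tens of minutes. By three hours, much of the signal may be inside cells, where the peptide can be degraded. That would matter if the dye went dark or escaped, but this type of cyanine is fairly insensitive to endosomal pH, and its charges hinder membrane crossing. Internalisation should therefore help retain signal while unbound probe washes out.

Could the transfected tumours simply be leakier? Sublines can differ, but passive delivery would have to be several times greater in size-matched tumours of the same parental origin, in every mouse. With the negative tumours close to muscle, there is little sign of passive retention to build on.

You could reasonably conclude that the conjugate gives SSTR2-dependent tumour contrast in vivo, about fourfold at three hours with 2 nmol, and is worth taking towards resection experiments. Transfected cells may carry more receptor than natural tumours, so I would next use an endogenously expressing model and measure contrast against the organs in your intended surgical field, expecting bright kidneys from clearance.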